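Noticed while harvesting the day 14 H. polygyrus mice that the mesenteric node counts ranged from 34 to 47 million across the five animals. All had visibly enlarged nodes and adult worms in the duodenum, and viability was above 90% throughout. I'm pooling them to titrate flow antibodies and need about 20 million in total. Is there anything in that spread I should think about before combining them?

No, that spread is normal for day 14 H. polygyrus nodes, and the worms, enlargement and viability all say you have five good samples. Take about five million cells from each, which leaves a margin for washing losses, and filter the pool.

Titrate using the cell number, staining volume and fixation you'll use in the experiment, with Fc block and a viability dye. Six to eight twofold dilutions, starting at twice the recommended concentration, usually cover it. Choose the lowest concentration on the stain index plateau.

These nodes are rich in B cells, so include CD4 when titrating scarce T cell markers such as ST2 to make the positives easier to find.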